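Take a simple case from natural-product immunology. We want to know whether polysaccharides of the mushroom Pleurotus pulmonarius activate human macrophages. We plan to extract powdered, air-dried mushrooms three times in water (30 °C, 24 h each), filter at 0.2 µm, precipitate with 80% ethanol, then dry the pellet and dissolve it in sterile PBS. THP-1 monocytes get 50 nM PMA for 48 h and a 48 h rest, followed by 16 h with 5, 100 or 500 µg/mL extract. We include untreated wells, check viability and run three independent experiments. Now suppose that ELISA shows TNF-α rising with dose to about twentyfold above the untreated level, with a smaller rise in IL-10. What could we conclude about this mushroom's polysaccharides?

I picture myself as the THP-1 cell. After two days of PMA and two of rest, I am adherent, settling down and well supplied with receptors. Leftover PMA activation or the medium change could stir me, but the untreated wells share both, so neither explains a twentyfold, dose-dependent rise. When the extract arrives, Dectin-1 may meet glucans, but CD14 and TLR4 will detect any endotoxin within minutes. Either way, I release TNF-α within hours, follow with IL-10, and can still be viable at 16 hours.

So where has my stimulus been? Nonsterile mushroom powder sat in water at 30 °C for three full days, which amounts to a bacterial culture. The filter removes bacteria but passes their shed lipopolysaccharide, which ethanol then precipitates with the polysaccharides. Sterile PBS undoes none of this. I respond strongly to roughly 1 ng/mL, which is only two parts per million of the top dose and 0.02% of the lowest. This extraction could easily supply that much, enough to explain the whole result.

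Stepping outside the cell, I could conclude only that the crude extract induces cytokines. I couldn't credit the mushroom's polysaccharides, because bacterial products probably contribute. I would re-extract cold or briefly in hot water, and measure endotoxin with recombinant factor C, since glucans can trigger ordinary Limulus assays. I would then test whether activity survives polymyxin B or endotoxin removal, alongside a matched lipopolysaccharide control, and whether it disappears on glucanase digestion.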